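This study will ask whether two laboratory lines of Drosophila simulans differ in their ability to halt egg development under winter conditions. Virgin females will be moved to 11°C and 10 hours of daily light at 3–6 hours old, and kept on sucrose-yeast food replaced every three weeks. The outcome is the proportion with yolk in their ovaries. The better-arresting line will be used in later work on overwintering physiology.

Rationale. We will not assume that a longer cold exposure gives deeper arrest. In Canton S, a strain of D. melanogaster, these conditions leave yolk in roughly half of females at 1–2 weeks, under one in ten at 3 weeks, half at 6–9 weeks and about 70% at 12. The w1118 strain has no such trough. Neither pattern can be assumed for D. simulans, so one date chosen in advance could catch our lines at different phases. Each line's endpoint will come from its own time course.

Allocation. One eclosion cohort per line will be randomized among dissections at 1, 2, 3, 6, 9 and 12 weeks. Each date will have at least four vials of about ten females, or about 240 females per line at minimum.

Scoring. Ovaries will be coded and scored blind. Our starting rule counts a female as positive when any oocyte is at stage 8 or beyond. We will also record stages, since that rule treats a single yolky oocyte and a mature ovary alike.

Controls. We expect no yolk in newly eclosed females, and yolk in all females kept for one week at 25°C with 12 hours of light. These groups verify the extremes of scoring, but do not validate borderline stage 8 calls.

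Analysis. We will plot each vial's positive fraction against week, treating vials as the replicates. Agreement among vials must be close enough to tell a dip from a steady rise or a flat curve. If it is not, we will add replication before selecting an endpoint.

Decision. A line that dips will be sampled at its dip. A line that stays low may be sampled at any convenient week in that span. For a line that rises steadily, we will report incidence with the week attached. Later work will use the line and week giving the deepest reproducible arrest, and we will seek another line if neither arrests deeply.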